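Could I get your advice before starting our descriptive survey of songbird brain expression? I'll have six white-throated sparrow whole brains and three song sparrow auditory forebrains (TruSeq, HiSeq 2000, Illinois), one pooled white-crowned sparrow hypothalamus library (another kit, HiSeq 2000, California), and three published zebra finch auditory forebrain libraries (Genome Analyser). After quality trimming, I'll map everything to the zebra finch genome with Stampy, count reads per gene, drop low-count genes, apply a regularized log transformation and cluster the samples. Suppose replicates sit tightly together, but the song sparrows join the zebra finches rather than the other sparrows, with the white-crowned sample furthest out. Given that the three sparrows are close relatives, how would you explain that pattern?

Let's write three labels beside each sample: ancestry, processing and brain region. Then we can ask which predicts the grouping.

Ancestry would put the sparrows together, especially the white-throated and white-crowned, which share a genus. Mapping to zebra finch could lose reads from divergent genes, but those losses should be similar in all three sparrows and would also pull them together. Neither matches our pattern.

Processing deserves a look, because kits, facilities and instruments can shift expression profiles. If it dominated, though, we'd expect the song and white-throated sparrows to pair up, since they share TruSeq, HiSeq 2000 and Illinois. Instead, the song sparrows join birds sequenced on a different instrument. Whatever processing contributes, it is too weak to decide that grouping. We have less protection for the white-crowned sample, where region, kit, facility and pooling all change together in one library.

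Now we try region. The song sparrow and zebra finch samples are both auditory forebrain, with similar cell types running conserved expression programmes. Whole brain adds cerebellum, midbrain and brainstem, while hypothalamus has a distinctive neuroendocrine profile. That fits the whole picture.

So we'd explain the clustering mainly by brain region, which here outweighs relatedness and says nothing against the accepted phylogeny. Hypothalamus plausibly sits furthest out for the same reason, although we can't separate its distance from processing. We'd check that the driving genes include regional markers, such as FOXG1 for forebrain, ZIC1 for cerebellum and POMC for hypothalamus. To compare species themselves, we'd need matching regions processed together.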